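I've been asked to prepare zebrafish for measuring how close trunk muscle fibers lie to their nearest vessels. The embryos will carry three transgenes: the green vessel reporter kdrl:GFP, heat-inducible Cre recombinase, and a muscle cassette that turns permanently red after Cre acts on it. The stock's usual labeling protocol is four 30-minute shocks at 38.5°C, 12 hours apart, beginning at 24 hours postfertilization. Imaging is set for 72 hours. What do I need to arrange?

What a series of heat shocks does to an embryo depends on which gene the heat switches on. In the zebrafish line with body-wide, heat-inducible Etv2, a vascular transcription factor, one shock makes some muscle fibers express kdrl:GFP. Four shocks 12 hours apart abolish that response, dim the native vessels and cause swelling around the heart. Dim vessels would spoil my distances, so the matching timetable catches my eye.

But heat induces Cre in my embryos, and none of their three transgenes supplies Etv2. The dimming and swelling in that other line don't come from heating alone. Whether repeated Etv2 suppresses vessel identity or just injures the fish, it has to be induced to do either. I'm also only labeling fibers, so I have no conversion to lose. The usual protocol applies.

First, I'll set up the cross, collect eggs promptly and write down the fertilization time. I'll raise the embryos at 28.5°C and clear out dead ones as usual.

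Second, I'll reserve the bath for 24, 36, 48 and 60 hours postfertilization. A 9 a.m. spawning puts those sessions at 9 a.m. and 9 p.m. on each of the next two days. Each time, the embryos get 30 minutes at 38.5°C and go straight back to the incubator.

Third, at 72 hours I'll select fish showing both colors, anesthetize them and mount them on their sides in low-melting agarose. I'll take red and green confocal stacks through the same trunk segments in each.

Finally, I'll measure the shortest distance from each red fiber's surface to a green vessel. I'll summarize by embryo, because fibers within one fish aren't independent samples.

I'm booking all four shocks and running the protocol as written.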